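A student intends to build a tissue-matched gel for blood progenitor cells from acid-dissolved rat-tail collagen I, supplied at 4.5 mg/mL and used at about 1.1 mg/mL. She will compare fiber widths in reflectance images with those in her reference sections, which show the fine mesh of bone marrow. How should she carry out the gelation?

Reflectance images record light scattered by fibers, so the measured widths follow from how the collagen assembled. Dilute collagen assembling without additives forms a fine mesh. That falls short when the target has thick bundles, which is when crowding with 8 kDa polyethylene glycol is worth trying. Her target is marrow, so ordinary assembly already gives the right kind of structure.

Two twofold dilutions take 4.5 mg/mL to about 1.1. She should therefore dilute 1:1 with 2× MEM, adjust to pH 7.5, dilute 1:1 with PBS and gel for an hour at 37 °C.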